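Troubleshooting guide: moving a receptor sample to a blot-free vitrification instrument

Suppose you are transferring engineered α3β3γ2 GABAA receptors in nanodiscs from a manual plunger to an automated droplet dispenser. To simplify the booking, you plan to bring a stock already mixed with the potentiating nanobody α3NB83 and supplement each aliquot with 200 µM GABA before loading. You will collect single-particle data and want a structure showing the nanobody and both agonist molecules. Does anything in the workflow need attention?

**What goes wrong.** The premixed stock exposes the receptor to α3NB83 before GABA. In this receptor preparation, that order leaves one pocket closed without visible agonist, even though the nanobody covers neither pocket. The mixing happens before loading, so expect the same on the new instrument. Saturating GABA does not justify building two ligands.

**Probable cause.** The nanobody is thought to tilt a β subunit and close its loop C lid early. Exclusion of GABA has not been demonstrated, and ligand could be present but poorly resolved.

**What to do.**

1. Bring the components separately. Incubate the receptor in 200 µM GABA and only then add α3NB83 to 5 to 7 µM. This is the change that matters most. It gives density in both pockets, and the nanobody still attaches.
2. Trace all nanobody contacts in the reconstruction, including small ones. The vulnerable pocket belongs to the contacted β subunit.
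3. Display both pockets at one threshold, chosen to show strong agonist density in the clearer pocket.
4. Fit GABA wherever density supports it and nowhere else. Neither a shut lid nor a bound-looking backbone can substitute. A blank pocket may still have low occupancy.

**If you need to premix.** Divide one batch into replicate samples of both orders, including controls with a silent binder and for nonspecific binding. Run a no-wash assay with radiolabeled GABA, copying the concentrations and timing of the dispenser run. A repeatable drop in the premixed samples, to as little as about half, indicates lost occupancy and means you should give up premixing. If the orders match, review map quality before describing any pocket as empty. Should background require less GABA, keep close to saturation, and note that a drop may then not carry over to grids.

For routine bookings, write GABA into the loading sheet ahead of the nanobody.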